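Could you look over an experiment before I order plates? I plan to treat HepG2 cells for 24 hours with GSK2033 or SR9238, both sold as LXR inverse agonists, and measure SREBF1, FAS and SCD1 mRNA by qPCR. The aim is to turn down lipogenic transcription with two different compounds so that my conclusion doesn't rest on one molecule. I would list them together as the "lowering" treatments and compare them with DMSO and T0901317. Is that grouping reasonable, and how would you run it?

Yes, keep them together. An LXR ligand's label can mislead when it stands in for a response you haven't seen. BE1218 has the same biphenyl sulfone scaffold and published description as your compounds, yet it partially activates an ABCA1 reporter in CCF-STTG1 astrocytoma cells while yours suppress it. Adding BE1218, or moving to another cell type or to animals, would mean establishing each compound's direction against vehicle before assigning groups.

You, however, are using GSK2033 and SR9238 on lipogenic transcripts in HepG2 cells. Both lower those transcripts in that line without loss of viability, so the label and the behavior agree. Run it as an ordinary expression experiment.

1. Seed the cells evenly, and use the same medium and serum lot throughout, so that the ligand is the only thing that varies.
2. Assign triplicate wells to DMSO, T0901317, GSK2033 and SR9238. Use your normal working concentrations and match the final DMSO content in every well.
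3. Treat for 24 hours, with parallel wells for your routine viability reading.
4. Extract RNA, reverse-transcribe equal amounts, and measure SREBF1, FAS and SCD1 alongside a stable reference gene.
5. Subtract the reference Ct from each target Ct to get ΔCt. Subtract the mean DMSO ΔCt to get ΔΔCt, and report fold change as 2^(−ΔΔCt). Expect T0901317 to come out above 1 and your two compounds below 1.
6. Repeat on independent passages, and do the statistics on the ΔCt values.

In the write-up, say that the compounds lower lipogenic transcripts. Whether they do so by true inverse agonism or by opposing the cells' own sterols is unsettled, but either would serve your purpose. You don't need a preliminary classification screen, so order the plates and present the two compounds side by side as your lowering group.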